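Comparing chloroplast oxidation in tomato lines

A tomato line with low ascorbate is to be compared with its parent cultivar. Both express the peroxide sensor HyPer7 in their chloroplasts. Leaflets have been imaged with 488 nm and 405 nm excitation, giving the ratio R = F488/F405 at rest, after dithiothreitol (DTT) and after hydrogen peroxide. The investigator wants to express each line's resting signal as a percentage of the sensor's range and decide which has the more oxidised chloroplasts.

Scaling each line to its own DTT reading is unsafe. Where redox balance is altered, DTT can oxidise HyPer7, probably by provoking peroxide production. The inflated minimum makes that line look too reduced. Evidence comes only from transiently expressing Nicotiana benthamiana at one dose, so test tomato directly.

Compare 10 mM DTT with mock infiltration at three minutes in each line. Reject DTT wherever it fails to lower R, however steady the reading. Separately, express chloroplast-targeted ascorbate peroxidase (APX) alongside an enzyme-free control. Take Rmin from whichever single treatment reproducibly lowers R most. Never combine them, because DTT can raise R in peroxidase-overexpressing tissue.

Measure Rmax without added APX, three minutes after 10 mM peroxide, confirming saturation over 0.1–10 mM. Calculate the operational index 100 × (R − Rmin)/(Rmax − Rmin).

If one line lacks a valid minimum but the maxima are similar, apply the parent's endpoints to both and label the scale wild-type-referenced. If the maxima differ too, report ratios relative to the mock-treated parent. Distrust differences absent from the raw ratios.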